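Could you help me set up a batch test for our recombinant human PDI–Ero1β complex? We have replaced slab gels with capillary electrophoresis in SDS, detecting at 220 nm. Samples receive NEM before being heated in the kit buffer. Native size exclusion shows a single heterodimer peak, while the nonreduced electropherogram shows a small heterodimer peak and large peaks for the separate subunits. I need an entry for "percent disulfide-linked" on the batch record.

Most people would first raise the NEM concentration and incubation time until the heterodimer peak stopped growing. That plateau can sit severalfold below the real linkage. PDI's resolving cysteine seems to be sheltered from NEM in the folded complex, leaving it free to attack the intersubunit bond during denaturation. The damage precedes injection, so a capillary inherits the same problem as a gel.

Set up the test this way instead.

1. Determine the subunits' molar ratio from a reduced run, allowing for their different detector responses.
2. Make a reference batch in which the resolving residue, Cys400, is alanine.
3. Expose both batches to 20 mM NEM for 10 minutes at room temperature, then heat in SDS at 95°C for 5 minutes, with and without reductant.
4. Normalize the Ero1β monomer areas to an internal standard and compute 1 − (nonreduced area ÷ reduced area).
5. Verify that both heterodimers have matching migration times.

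Equimolar subunits and a largely linked reference suggest that preparation is splitting your product. Enter the wild-type result as "at least," alongside the ratio and reference result. The reference cannot serve as a correction factor, since its mutation may prolong a normally brief linkage.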